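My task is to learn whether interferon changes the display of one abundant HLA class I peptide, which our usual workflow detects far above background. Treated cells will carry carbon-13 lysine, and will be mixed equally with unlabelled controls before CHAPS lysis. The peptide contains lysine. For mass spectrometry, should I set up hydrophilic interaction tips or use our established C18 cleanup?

A detergent extract heading for a sensitive detector makes me think of carryover. C18 can pass along detergents and polymers that probably suppress ionization, and can lose hydrophilic peptides, so hydrophilic interaction cleanup is attractive when hunting faint phosphopeptides.

To mislead me, though, these effects must erase my peptide or treat the two conditions unequally. I have ample signal, and the heavy and light forms share a tube, bind alike and ionize together. Any suppression shrinks both by the same factor. I'll use C18, integrate both peaks over the same window, and compare heavy-to-light ratios across independent cultures.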